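When does "not detected" mean "not there"?

Microbiologists identify livestock strains of Staphylococcus aureus CC398 by three DNA variants. These mark the lineage common in Europe and North America, so a separate animal lineage in China types as human, and livestock association is undercounted.

Ecologists clean DNA surveys of deep rock by deleting known contaminants. Because their lists come mostly from bacterial work, contaminating archaea go unflagged, and the filtered data appear clean when they aren't.

Both tests recognise one kind of target and are trusted for all kinds.

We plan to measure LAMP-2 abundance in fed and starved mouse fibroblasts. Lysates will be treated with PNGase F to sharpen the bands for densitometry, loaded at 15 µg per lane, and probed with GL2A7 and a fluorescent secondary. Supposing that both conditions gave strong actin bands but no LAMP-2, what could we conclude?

Again, one detector faces an unfamiliar form, which may lack the feature it needs. The cases share this logic, though their mechanisms differ.

| Detector | Familiar form | Form at risk | False reading |
|---|---|---|---|
| DNA variants | Western livestock lineage | Chinese animal lineage | Not from livestock |
| Contaminant list | Bacteria | Archaea | Not a contaminant |
| GL2A7 | Glycosylated LAMP-2 | Digested LAMP-2 | No protein |

We could conclude nothing about abundance. GL2A7 can lose its signal after PNGase F, leaving no band at the expected 40–50 kDa, probably because its epitope relies on glycosylation. This isn't seen in every laboratory, so check your own material.

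- Run a mock with identical denaturation and incubation but no enzyme. If it is also blank, investigate handling or proteolysis.
- Probe the digest for LAMP-1 with C54H11. A strong, shifted band, together with a normal LAMP-2 mock, points to lost recognition.
- Confirm with an independent LAMP-2 antibody.
- Measure abundance with GL2A7 on undigested lysates, or use an antibody validated on deglycosylated LAMP-2 for the sharpened bands.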